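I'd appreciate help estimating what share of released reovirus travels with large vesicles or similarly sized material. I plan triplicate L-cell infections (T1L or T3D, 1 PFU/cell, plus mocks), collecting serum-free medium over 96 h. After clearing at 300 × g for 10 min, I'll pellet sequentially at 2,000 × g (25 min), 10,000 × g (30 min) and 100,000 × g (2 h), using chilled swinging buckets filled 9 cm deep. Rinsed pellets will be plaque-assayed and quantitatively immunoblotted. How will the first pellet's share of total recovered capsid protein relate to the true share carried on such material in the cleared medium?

If I imagine this estimate coming out wrong despite clean mocks and good blots, my first suspect is free virus sedimenting into the first pellet, since mocks cannot reveal that and rinsing would not fully remove it. Reovirus sediments at roughly 700 S. At 2,000 × g for 25 min in cold medium, it moves about 1.3 mm, so only around 1 to 2% of free virions would reach the bottom of a 9 cm column. That matters only if the true associated share is itself a few percent. At 10,000 × g the figure is nearer 10%, which complicates the second pellet but leaves the first pellet's share unchanged.

Next I wonder whether virus left in the final supernatant could shrink the denominator. At 100,000 × g for 2 h, virions could travel roughly 30 cm, over three times the column depth, and even empty capsids should pellet. Unassembled capsid protein would stay behind, so the measurement describes particle-associated protein, which suits a question about released virus.

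Finally, could the first spin miss the large material? I estimate that a 1 µm vesicle denser than the medium by 0.1 g/mL travels about 10 cm, enough to clear the column, and larger ones pellet more readily. Smaller or lighter vesicles will partly pass into the second pellet, making the size cutoff gradual. Large debris and viral aggregates will also be collected, but your definition includes similarly sized material.

I therefore expect the first pellet's share of recovered capsid protein to approximate the true share on roughly micron-sized and larger material, with free virions adding at most about two percentage points. Calculate it from the immunoblots scaled to each whole pellet, since a vesicle carrying many virions may produce only one plaque.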